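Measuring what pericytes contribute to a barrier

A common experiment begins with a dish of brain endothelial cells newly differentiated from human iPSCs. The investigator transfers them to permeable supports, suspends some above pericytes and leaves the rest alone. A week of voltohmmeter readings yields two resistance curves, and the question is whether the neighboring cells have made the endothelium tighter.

Each curve arises as dissociated cells attach, spread and seal, so it records recovery from replating as well as barrier capacity. Poor recovery can halve resistance, and pericytes can reverse this, mimicking induction in a simple comparison.

Seed all groups, fresh or thawed, with the ROCK inhibitor Y-27632 at 10 µM. Remove it from both compartments after 24 hours, then begin coculture, and measure gains against this stronger control. Because the supporting evidence is limited, test each new line with inhibitor-free groups alongside. A pericyte effect found only there suggests repair of plating stress.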